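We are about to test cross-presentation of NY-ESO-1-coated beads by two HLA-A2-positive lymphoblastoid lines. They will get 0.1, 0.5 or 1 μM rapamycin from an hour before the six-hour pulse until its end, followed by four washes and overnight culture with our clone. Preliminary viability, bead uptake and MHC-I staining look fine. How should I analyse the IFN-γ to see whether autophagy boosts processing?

Usually people compare bead responses with vehicle, but that confounds processing with everything else rapamycin does. Despite autophagy induction, your washes and those reassuring checks, IFN-γ can drop even with minimal peptide, which needs no processing. Anticipate a drop, and verify it in a pilot, since its generality is uncertain.

Add peptide at every dose and with vehicle, matching bead responses below saturation. Per line, test D = ln(bead drug/vehicle) − ln(peptide drug/vehicle) across experiments. Equal proportional drops suggest general suppression. Claim altered processing only where D departs from zero beyond what uptake explains.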